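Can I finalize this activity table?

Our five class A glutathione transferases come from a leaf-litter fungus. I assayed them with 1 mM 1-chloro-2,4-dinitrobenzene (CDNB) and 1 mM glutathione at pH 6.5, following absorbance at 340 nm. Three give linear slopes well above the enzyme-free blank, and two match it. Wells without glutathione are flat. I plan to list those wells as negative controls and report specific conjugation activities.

Best answer: Yes, go ahead. Treating glutathione-free wells as negatives causes trouble when the enzyme can generate the signal without glutathione. That happens with fungal class A enzymes and 4-methylumbelliferyl acetate, which they can slowly cleave alone. With that ester, glutathione speeds up some isoforms and masks others, so each condition needs its own score.

You are measuring CDNB conjugation, however. The product you follow is the glutathione adduct, which cannot form unless glutathione is present. Your flat wells are the negative controls you take them for.

Subtract the slope of the enzyme-free blank containing both substrates, since they also react spontaneously. Divide the net absorbance change per minute by 9.6 per mM per cm and by the path length in centimetres. Multiply by the reaction volume in millilitres to get micromoles per minute, then divide by the milligrams of protein added.

Report those values for the three active proteins, and list the other two as having no detectable CDNB conjugation under these conditions.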